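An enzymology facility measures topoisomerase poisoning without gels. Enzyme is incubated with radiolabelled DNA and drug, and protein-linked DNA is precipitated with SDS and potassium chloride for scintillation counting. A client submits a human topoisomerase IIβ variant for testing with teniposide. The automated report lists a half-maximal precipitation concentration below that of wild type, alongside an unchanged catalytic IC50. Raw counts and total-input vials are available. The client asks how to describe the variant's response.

**1. Does the report establish sensitivity?**

No. It shows retained potency, leaving the classification undetermined. As on a gel, the midpoint is relative to the enzyme's own maximum. Teniposide could inhibit catalysis normally while trapping very little DNA.

**2. How should the counts be analysed?**

First confirm equal enzyme and DNA, comparable drug-free activity and saturation. Convert precipitated counts to percentages of input counts. Fit signal = baseline + A × c^h/(CC50^h + c^h), with drug concentration c, midpoint CC50, Hill slope h and a separate drug-free baseline for each enzyme. Then calculate A(variant)/A(wild type) and its replicate uncertainty. This compares net maximal trapping, which scaling both curves to 100% would erase.

**3. What should the client be told?**

With both A and potency preserved, the variant is sensitive. If A has collapsed, the result supports resistance, and the low midpoint deserves little trust because nearly flat curves fit poorly. Modest losses count as partial responses, as there is no validated cutoff. How often human variants behave this way is uncertain, so compare otherwise identical cells if possible.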